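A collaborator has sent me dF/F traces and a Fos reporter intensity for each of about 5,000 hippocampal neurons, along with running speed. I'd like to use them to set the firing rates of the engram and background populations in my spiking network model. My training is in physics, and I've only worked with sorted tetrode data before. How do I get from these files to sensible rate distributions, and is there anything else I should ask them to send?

I'd take a provisional difference between populations from these data and anchor absolute rates to tetrode recordings. Calcium imaging misses many isolated spikes and responds nonlinearly to bursts, so dF/F has no fixed conversion to hertz.

Run the traces through CASCADE, using a model matched to the indicator, frame rate and noise, and average each cell's inferred rate separately for running and rest. OASIS is simpler if relative activity is enough.

Fos intensity is usually continuous, so define the engram as the top 10 to 20% within each animal and vary that cutoff. Fit a lognormal to each population, treating silent cells as below detection.

Fos-induced CA1 pyramidal cells can give less signal per spike, so either method may undercount engram firing there. For CA1, divide engram rates by g, the engram-to-background ratio of integrated signal per spike. Its value is uncertain in vivo and may depend on the reporter and indicator, so sweep downward from 1.

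Then scale both populations by one factor to give an overall mean of roughly 0.5 to 1 Hz for CA1 pyramidal cells. Bootstrap over animals, and check that your model survives a twofold change in scale.

Ask your collaborator for the following:

- Get the indicator, frame rate, subregion and cell types, which determine the calibration.
- Find out how baseline and neuropil were handled, ideally with raw traces.
- Request animal and session IDs, cell depths and timestamps for speed.
- Confirm which reporter was used and when it was measured relative to the experience.
- Check whether cells were detected by activity, which omits silent ones and inflates rates.
- Request any simultaneous spike and calcium recordings from both populations, to estimate g.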